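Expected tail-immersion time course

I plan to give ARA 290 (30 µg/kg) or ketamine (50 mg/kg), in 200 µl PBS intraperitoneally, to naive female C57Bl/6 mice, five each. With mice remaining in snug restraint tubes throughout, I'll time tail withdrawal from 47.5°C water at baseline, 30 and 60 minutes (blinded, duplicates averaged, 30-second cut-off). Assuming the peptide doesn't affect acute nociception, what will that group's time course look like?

My first thought is that a peptide with no effect on acute nociception should give a flat line, but that requires everything else about the mouse to stay constant. Here, the animals remain in snug tubes throughout, so by the later readings they have had 30 and 60 minutes of continuous restraint, plus an injection.

That amounts to a standard way of producing stress-induced analgesia. Sustained restraint recruits opioid and non-opioid descending inhibition, which dampens the spinal tail-withdrawal reflex. The baseline is taken before much of this develops. Would it be large enough to matter? Water at 47.5°C is a mild noxious stimulus, giving fairly long latencies that are sensitive to modest analgesia. As a rough estimate, I'd expect increases of tens of percent, perhaps a few seconds, which is enough to resemble a drug effect.

Could repeated immersion sensitise the tail and cancel that? Six brief dips at this temperature, each ending at withdrawal, should cause little injury, provided the duplicates are spaced and the tail is dried. I'd also expect little learning in a largely spinal reflex over so few trials. Neither seems likely to offset an hour of restraint.

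So I expect the ARA 290 group's latencies to rise above baseline by 30 minutes and probably remain elevated at 60, generally below the cut-off, even though the peptide is doing nothing. The size of the rise will depend on how accustomed the mice are to the tubes. Ketamine can't serve as the control for this, since that group combines drug effects with restraint. I'd habituate the mice, restrain them only briefly for each measurement, return them to their cages in between, and add a PBS group. Then I'd expect an approximately flat line. If continuous restraint is essential, the sign of an inactive peptide would be a rise matching that of identically restrained PBS controls.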